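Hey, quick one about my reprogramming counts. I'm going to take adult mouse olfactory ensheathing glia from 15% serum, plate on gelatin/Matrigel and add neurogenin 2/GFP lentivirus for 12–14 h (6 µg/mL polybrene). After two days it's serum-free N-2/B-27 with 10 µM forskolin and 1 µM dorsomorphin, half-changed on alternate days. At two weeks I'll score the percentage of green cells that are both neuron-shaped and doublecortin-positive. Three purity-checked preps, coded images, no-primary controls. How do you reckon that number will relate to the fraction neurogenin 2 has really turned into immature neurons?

Let's write the fraction on the board, with green, neuron-shaped, doublecortin-positive cells on top and all green cells underneath. What could get on top without neurogenin 2? Serum withdrawal and forskolin can give ensheathing glia thin processes within hours to days, so shape alone would fool us. But we also require doublecortin, and neither raised cAMP nor an overnight infection is likely to produce strong staining throughout those processes two weeks later. If we scored, say, 50%, a background of a percent or two would barely matter. Stray neuroblasts should be similarly scarce after serum culture and purity checks.

Now we compare the clocks. Lentiviral expression builds over roughly two to three days, and doublecortin typically follows within about a week and lasts a few weeks, so day 14 sits in a sensible window. If the first switch is a full change, little serum remains. Even with half-changes alone, we go from 15% to about 1% in four feeds, while replenishing the compounds. We will miss some slow converters, but few cells should have matured beyond doublecortin.

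Underneath, converted cells stop dividing, while unconverted ones may continue, and either can die. One extra doubling of the unconverted cells would turn 50% into 33%. Forskolin can support glial division, but without serum or added growth factors that should be slow. This matters for yield per starting cell, though it doesn't make the day-14 composition wrong.

So we should expect your number to be a fair, perhaps slightly conservative, estimate of the fraction of surviving transduced cells that neurogenin 2 has made into immature neurons. A GFP-only virus in the same medium would document the background, which no-primary controls cannot, and I'd expect it to score near zero. Report the result as a percentage of GFP-positive cells at two weeks.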